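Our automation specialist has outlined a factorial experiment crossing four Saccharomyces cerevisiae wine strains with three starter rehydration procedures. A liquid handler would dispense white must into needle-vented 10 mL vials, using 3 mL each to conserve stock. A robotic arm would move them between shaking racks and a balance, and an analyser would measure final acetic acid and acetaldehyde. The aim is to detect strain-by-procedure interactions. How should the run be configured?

A quick reading of this run would treat very high acetic acid and acetaldehyde as properties of the strains or starters, when shaking a 3 mL fill itself gives levels far above those of wine. It could also miss real interactions amid the scatter. The robot's mean CO2 curves would look reassuring throughout.

Automation leaves the same yeast, must and vials in place. Program 5 mL fills, 26G vents and 24 °C, with the rack motors off, and allow extra time. This gives closer replicates than shaking either volume.

Labs report differing outcomes, so make commissioning include a direct check. Using one strain and one rehydration procedure, run six stationary 5 mL vials beside six at 175 rpm, plus six of any smaller fill still under consideration. Export means, standard deviations and coefficients of variation for kinetics and both analytes. Drop settings that greatly overshoot wine's usual 0.2–0.6 g/L acetic acid or 20–80 mg/L acetaldehyde.

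Shaking 5 mL is acceptable if it proves equally tight. If stationary vials clearly win on both measures of spread, run the factorial with the motors off.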